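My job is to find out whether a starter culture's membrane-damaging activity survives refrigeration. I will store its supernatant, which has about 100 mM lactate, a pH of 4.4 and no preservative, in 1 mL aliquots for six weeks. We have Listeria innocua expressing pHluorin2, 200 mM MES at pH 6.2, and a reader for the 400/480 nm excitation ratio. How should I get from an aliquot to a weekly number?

I would be putting a whole spent medium onto a sensor whose scale is set in fresh liquid. Things that ride along with a target can disable its detector, and the controls never meet them. Nanopore users see this with blood cultures, where impure DNA extracts quickly shut down the sequencing pores, probably through carried-over contaminants.

For me, the detector is pHluorin2 and the extra cargo is acid and lactate. I might expect the MES to cope, but even at 1:1 this sort of supernatant can dim the fluorescence and wipe out both peaks. Why is unknown, and the resulting ratio can suggest either intact or damaged cells. I could throw away good stock or give dead stock a long shelf life.

Each week, then, I will titrate an aliquot to pH 6.2 with NaOH before mixing it 1:1 with buffered cells. Alongside go sterile medium, 10 µg/mL nisin, and neutralized producer and non-producer supernatants. At 30 minutes I will excite at 400, 440 and 480 nm, collecting at 520 nm. A ratio enters my storage curve only if the middle reading is below the average of the outer two. Any other well gets a pH check and a repeat.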